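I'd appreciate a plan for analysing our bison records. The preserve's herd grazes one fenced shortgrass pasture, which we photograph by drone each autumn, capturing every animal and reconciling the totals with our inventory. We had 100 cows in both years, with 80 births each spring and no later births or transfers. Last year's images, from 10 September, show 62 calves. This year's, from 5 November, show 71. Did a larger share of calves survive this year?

Yes, and simple division will show it. I would model survey date if you were sampling only the visible groups, where mothers arriving late may push autumn ratios upward despite calf deaths. Your photographs include every animal, so that cannot happen.

Divide calves present by calves born. You get 62/80, or about 78%, last year and 71/80, or about 89%, this year. Report these unadjusted, with their dates. All 71 November calves were also alive on 10 September, so survival to that day improved by at least 11 percentage points.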